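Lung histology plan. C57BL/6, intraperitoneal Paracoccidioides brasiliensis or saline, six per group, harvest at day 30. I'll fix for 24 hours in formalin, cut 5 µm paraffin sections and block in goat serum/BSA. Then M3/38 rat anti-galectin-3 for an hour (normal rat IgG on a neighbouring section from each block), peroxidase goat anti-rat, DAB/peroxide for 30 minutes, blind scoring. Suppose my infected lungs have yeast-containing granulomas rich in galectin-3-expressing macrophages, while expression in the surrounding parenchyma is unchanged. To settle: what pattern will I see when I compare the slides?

Let's follow galectin-3 from the macrophage to the score. It starts mainly in the cytoplasm, with some in the nucleus and some secreted. Formalin crosslinks the cellular pool in place, while some soluble extracellular protein washes away. Fixation could also hide the epitope, and we have no retrieval step, but M3/38 generally works well in paraffin sections and macrophages contain abundant antigen. We would need to lose most of it to erase the contrast, which is unlikely after 24 hours.

Next we add antibodies, and ask where else they could land. The anti-rat secondary could recognise mouse immunoglobulin in inflamed tissue, and either antibody could stick to yeast walls. Those effects should also appear on the neighbouring rat IgG section. That control would miss a cross-reaction peculiar to M3/38, or host galectin-3 bound to yeast, but either would outline the fungi rather than fill the cytoplasm of the macrophages around them.

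Then we turn bound enzyme into brown deposit. No peroxide quench is listed, and 30 minutes is a long development, so red cells and granulocytes may stain through their own peroxidase activity. To mislead us, that would have to resemble sheets of positive macrophages and be absent from the adjacent control, although both get the same DAB. A quench would tidy the slides, but this background should be recognisable. Long development may also saturate the strongest cells, making stained area more informative than darkness.

So we should see strong, focal brown staining in the granuloma macrophages, around and among the yeasts, with the matching rat IgG sections largely blank apart from scattered background. Saline lungs will have normal staining of alveolar macrophages and some airway epithelium, and uninvolved infected parenchyma will look much the same. Infected lungs will show more galectin-3 overall because they contain these macrophage-rich lesions, which need not mean more per macrophage.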